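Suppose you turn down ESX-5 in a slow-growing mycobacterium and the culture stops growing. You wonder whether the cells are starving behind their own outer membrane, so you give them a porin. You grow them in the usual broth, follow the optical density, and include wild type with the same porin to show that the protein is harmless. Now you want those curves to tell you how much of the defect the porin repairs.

They will probably tell you too little, and the reason is printed on the bottle. Ordinary 7H9 has roughly four micromolar each of copper and zinc. Some of you already associate MspA with copper toxicity, but remember the zinc, because either one can hold this strain back. The iron is tolerated.

What about your wild-type control? It grows happily while the conditional porin strain lags, even before you repress anything. Perhaps imperfect ESX-5 activity leaves cells unable to handle incoming metals, though that is unproven.

So mix the base from scratch, with glycerol and tyloxapol, and omit copper, zinc, iron, albumin and Tween. Expect thinner cultures, and put iron back first if necessary. Deplete for three days, wash, and inoculate at an optical density of 0.01, maintaining repression and matching antibiotics. You want the repressed porin strain to match unrepressed controls and need glycerol, while the repressed vector strain stalls. Then check depletion and the lipid PDIM.

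Finally, return each metal separately, because our knowledge comes from one M. tuberculosis strain and may not extend to M. marinum.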